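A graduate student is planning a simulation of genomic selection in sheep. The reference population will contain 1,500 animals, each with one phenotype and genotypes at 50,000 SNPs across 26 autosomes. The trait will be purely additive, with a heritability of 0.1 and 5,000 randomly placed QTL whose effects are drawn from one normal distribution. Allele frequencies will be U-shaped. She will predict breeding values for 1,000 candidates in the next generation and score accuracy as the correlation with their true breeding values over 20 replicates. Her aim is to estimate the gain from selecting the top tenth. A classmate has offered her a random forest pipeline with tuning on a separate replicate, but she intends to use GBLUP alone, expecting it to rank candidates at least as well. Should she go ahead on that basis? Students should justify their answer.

With 1,500 records and a heritability of 0.1, there is little information to divide among 5,000 QTL. The average locus explains just 0.002% of phenotypic variance, far too little to detect individually. Useful prediction must come from pooling many faint signals across the genome.

GBLUP does exactly this. It is equivalent to a regression on all SNPs that treats their effects as draws from one normal distribution and shrinks them toward zero. That closely matches how the student generates her trait, so the question is whether anything remains for a forest to exploit.

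Forests can capture dominance and interactions between loci, but a purely additive trait has neither. They can also concentrate on a few strong predictors, but thousands of normally distributed effects make major genes very unlikely. The U-shaped frequencies deserve a little more thought, because they mean common QTL contribute more variance than rare ones, and rare QTL may be poorly tagged by SNPs. Even so, the variance should remain spread over a great many loci, and the forest would have to work with the same imperfect markers.

Low heritability might seem a reason to try a more flexible method, but it works the other way. When nine tenths of the variation is noise, a tree's choice of splits is driven largely by chance. Tuning on a separate replicate makes the comparison fair and can limit overfitting, yet it cannot supply missing signal. GBLUP's accuracy will probably be modest, depending on how closely the animals are related, but that would reflect the limits of the data.

Her scoring also suits her aim. True breeding values are known and the candidates are outside the reference set, so fitting noise cannot inflate the accuracy. Selecting the top tenth gives an intensity of about 1.75, and the expected superiority of those animals is that figure multiplied by the accuracy and the genetic standard deviation. An accuracy of 0.4, for example, implies about 0.7 genetic standard deviations. Twenty replicates should give a reasonably stable mean.

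A forest might win an occasional replicate by chance, but it is very unlikely to do better on average. She should go ahead with GBLUP alone.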